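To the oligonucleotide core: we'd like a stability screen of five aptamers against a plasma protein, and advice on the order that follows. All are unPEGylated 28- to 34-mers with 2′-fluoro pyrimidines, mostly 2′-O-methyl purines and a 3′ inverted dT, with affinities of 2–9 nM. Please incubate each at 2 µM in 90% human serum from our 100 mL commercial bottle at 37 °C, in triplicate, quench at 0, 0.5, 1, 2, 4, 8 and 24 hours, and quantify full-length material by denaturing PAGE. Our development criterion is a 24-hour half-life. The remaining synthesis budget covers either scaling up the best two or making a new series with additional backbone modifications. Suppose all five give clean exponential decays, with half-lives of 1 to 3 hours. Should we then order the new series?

Half-lives of 1 to 3 hours miss the criterion by eightfold to twenty-fourfold, far beyond ordinary gel quantification error, and the sampling times cover that range well. The absence of PEG matters chiefly for renal clearance, which plays no part in a tube. Protein binding could reduce recovery, but it should be largely disrupted by denaturation and would more likely lower every time point than produce a steady exponential loss. The decay is therefore probably real cleavage.

Whether that cleavage represents human blood is less certain. The 2′-fluoro pyrimidines remove the main sites for RNase A family enzymes, the 2′-O-methyl groups protect most purines, and the inverted dT impedes 3′ exonucleases. Such molecules would ordinarily be expected to last considerably longer. Any remaining unmodified purines could be weak points, so the chemistry may truly be inadequate. However, five protected sequences failing at similar rates also directs attention to the other thing they share, which is a single bottle of serum.

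Nothing in the design measures whether that bottle has representative nuclease activity. Collection, processing, storage or microbial contamination could have altered it, and triplicates from the same bottle would reproduce the error perfectly, clean exponentials included. The remaining budget could then go on modifications that were never needed and that might sacrifice nanomolar affinity. This is only a risk, but testing it takes a few days and a little existing material, whereas the synthesis can be ordered only once.

The new series should not be ordered on that result alone. First repeat the time course for the best two aptamers in the commercial serum alongside freshly prepared serum from two or three donors, without heat inactivation and with identical quenching. If the half-lives remain well below 24 hours in fresh serum, order the new series. If they meet the criterion there and fail only in the bottled serum, scale up those two. Confidence that this comparison should precede the order is high, although its outcome is open, since even a severalfold improvement could leave the aptamers short of the target.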